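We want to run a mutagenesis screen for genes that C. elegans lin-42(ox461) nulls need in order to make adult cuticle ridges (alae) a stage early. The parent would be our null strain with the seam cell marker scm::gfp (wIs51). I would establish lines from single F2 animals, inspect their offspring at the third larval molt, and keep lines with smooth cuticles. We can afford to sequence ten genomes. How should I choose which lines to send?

Change the parent to an unmarked lin-42(ox461) strain before you mutagenize. Essentially all of these nulls make early alae, but almost none do when they carry wIs51. Nearly every line in your proposed screen would pass, and you would be sequencing more or less at random. If you need labeled seam cells, use elt-5::his-24::mCherry (gaIs233), which preserves the frequency in this null.

Raise candidates beside the parent at 20°C, uncrowded and with plenty of OP50, since starvation can also remove early alae. Identify the third molt by vulval invagination. Using differential interference contrast optics, retest at least 20 larvae per candidate, calling ridges absent, partial or complete. Rank lines by the fraction with none.

*Can I count on the red marker working for a screen like mine?*

Yes, for finding lines that lose alae altogether, because essentially every gaIs233 null starts out making them. A slight effect on ridge completeness remains possible, but your ranking doesn't depend on that. Use either parent, retest any marked hits with the reporter crossed out, and sequence the ten strongest that hold up.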